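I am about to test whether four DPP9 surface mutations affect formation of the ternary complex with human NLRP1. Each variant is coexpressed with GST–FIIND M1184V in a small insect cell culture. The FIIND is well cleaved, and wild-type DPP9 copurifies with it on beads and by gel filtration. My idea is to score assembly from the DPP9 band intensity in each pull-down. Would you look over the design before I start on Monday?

A quick band score could label a mutant as competent for ternary assembly when even your wild-type sample contains almost no ternary complex. Processed FIIND remains locked together and sheds too little of the extra UPA required. Your beads and column mainly detect a weak binary interaction, which gives way during SEC–MALS and leaves DPP9 dimer.

First, add a SUMO–UPA virus to the infections, placing SUMO immediately before residue 1213 so that cellular proteases generate the authentic N-terminus. Keep a matching culture without it for each DPP9 variant.

Next, purify through GST, cleave the tag, and collect the complex by gel filtration, avoiding void and oligomer fractions. Analyze it by SEC–MALS at one fixed concentration within 0.5–1 mg/ml, fitting the two overlapping peaks independently.

Score assembly by a leading species near 250–265 kDa that appears only with added UPA. That mass is consistent with a dimer carrying one FIIND and one UPA, while 190–200 kDa indicates unloaded DPP9.

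Experience differs among laboratories, so establish this contrast with wild-type DPP9 before you interpret any mutant.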